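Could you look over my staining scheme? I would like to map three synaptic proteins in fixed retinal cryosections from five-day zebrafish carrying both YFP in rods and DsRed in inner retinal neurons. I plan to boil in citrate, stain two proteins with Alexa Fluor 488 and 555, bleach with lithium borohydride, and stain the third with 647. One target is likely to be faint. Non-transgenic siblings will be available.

Your first round uses two channels that may still be occupied. YFP and DsRed can keep fluorescing in these sections after boiling and bleaching, and would pass for synaptic staining. Experience varies between labs, so start with a check.

1. Image unstained transgenic sections before and after your exact treatment, at staining exposures, beside treated siblings. Look after the boil as well as after the bleach, since your first stain falls between them.
2. Give any reporter that stays above sibling background its own channel for the whole experiment.
3. Carry a transgenic no-primary slide through every round, because siblings cannot expose reporter signal.
4. If both reporters persist, use 647 for each protein in turn, faintest first, with antibodies that will not cross-react between rounds.
5. Between rounds, use 1–2 mg/ml lithium borohydride for 30 minutes under white light of at least 300 lux. Reimage before restaining, since bleaching can leave some signal.

Keep your original scheme only if both reporters reach background before staining. Otherwise, use the far-red rounds or stain the siblings instead.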